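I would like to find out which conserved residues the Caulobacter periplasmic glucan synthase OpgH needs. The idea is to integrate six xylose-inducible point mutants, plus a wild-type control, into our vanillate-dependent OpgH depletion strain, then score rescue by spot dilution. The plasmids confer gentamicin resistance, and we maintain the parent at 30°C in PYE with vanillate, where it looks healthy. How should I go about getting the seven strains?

You are sending an already modified strain back through transformation, and its health at the bench says little about how it will take that. Cells whose protective machinery is under artificial control may have enough capacity for daily growth, with too little to spare for DNA uptake and selection.

In your parent, that machinery makes the glucans that protect the envelope when osmolarity is low, as it is in PYE. This probably explains why adding constructs to OpgH depletion strains can fail in that medium, although the mechanism hasn't been established. Empty plates would be especially misleading in an allele series, because you might call a variant dominant negative when its sequence had nothing to do with the failure.

Make all seven derivatives in M2G minimal medium with 0.5 mM vanillate. Grow the recipient in it, recover the cells in it, and use it for the gentamicin plates and restreaks. Leave xylose out at this stage, and keep vanillate in, since M2G does not rescue depletion. Start with three to five days per plating at 30°C. Don't substitute salted PYE, which hasn't been validated. Verified clones can go back into PYE with vanillate, but return to M2G whenever you add another plasmid.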